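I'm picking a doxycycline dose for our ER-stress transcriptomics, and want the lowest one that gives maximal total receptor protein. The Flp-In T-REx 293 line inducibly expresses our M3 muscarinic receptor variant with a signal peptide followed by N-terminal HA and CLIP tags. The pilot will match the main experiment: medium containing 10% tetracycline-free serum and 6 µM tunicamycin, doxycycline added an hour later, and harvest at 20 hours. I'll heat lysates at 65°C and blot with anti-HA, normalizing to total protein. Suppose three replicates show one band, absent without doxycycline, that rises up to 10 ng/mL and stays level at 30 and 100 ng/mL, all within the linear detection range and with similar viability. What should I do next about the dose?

The goal is the lowest doxycycline dose giving maximal total receptor, and the pilot shares the main experiment's serum, tunicamycin, timing and harvest. What matters is whether the plateau from 10 ng/mL reflects the protein actually present.

Tetracycline-free serum and the blank uninduced lane argue against meaningful background induction or a cross-reacting band. Tunicamycin will probably dampen translation through the stress response, so the ceiling may be lower than in unstressed cells, but that same ceiling applies to the planned experiment.

As the receptor enters the ER, signal peptide removal should leave the downstream HA tag attached. Without N-glycans, some receptor may be retained or degraded. Retained receptor still appears in a whole-cell lysate, while degraded receptor is rightly excluded from the total. Tag clipping could hide some protein, but there is no smaller tagged fragment to suggest it, and clipping would have to cancel extra production closely across a tenfold dose range. Similar viability also makes selective loss of highly expressing cells unlikely.

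After lysis, heating at 65°C could aggregate a seven-helix receptor and keep some out of the gel. However, a constant fractional loss would not move the plateau, and aggregation that worsened with expression would probably produce smears or higher bands. A single reproducible band gives no reason to suspect that. At detection, the linear range excludes saturation, and total protein normalization avoids relying on a housekeeping protein that stress might alter.

Receptor transcript could keep rising above 10 ng/mL, and surface receptor might behave differently, but neither is the stated criterion. Finer titration would save only a trivial amount of doxycycline.

I would adopt 10 ng/mL and proceed to the transcriptomics, keeping a tunicamycin-treated arm without doxycycline as the comparison. I am confident that, given these results, it is the lowest tested dose yielding maximal total receptor, and no further dose pilot is needed.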